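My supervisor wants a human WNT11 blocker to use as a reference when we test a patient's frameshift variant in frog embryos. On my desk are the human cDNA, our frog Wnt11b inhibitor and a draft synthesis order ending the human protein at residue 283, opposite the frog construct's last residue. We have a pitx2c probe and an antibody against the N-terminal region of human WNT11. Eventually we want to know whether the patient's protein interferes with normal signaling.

I'm going to expand that order, because one aligned construct could leave us with a feeble reference. A natural ending and the conserved cysteine don't ensure that potency carries across species. Human WNT11 inhibits better when it ends 12 residues sooner, while frog Wnt11b loses strength from that same trim.

First, I'll order 283, 271 and a couple of nearby stops at once. I favor 271, though so few positions have been tried that I can't call it optimal. None gets a C-terminal tag, since extra residues can wreck activity. For the patient's variant, I'll also make one version with the frameshifted tail deleted and another with it restored to native sequence. That separates length from composition.

Second, I'll inject siblings dorsally with equal mRNA doses, including full-length WNT11 and our frog reagent.

Third, I'll blot the human proteins, after checking that all retain the antibody's epitope. Each band gets divided by its loading control, then by the corresponding full-length ratio. A faint band would warn of weak activity without proving degradation. A non-reducing gel is optional, as weak constructs can still dimerize.

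Fourth, my pitx2c sheet needs four columns: left, right, bilateral and absent. I want the construct that accumulates well and shifts embryos toward absent. Mostly bilateral staining would suggest active ligand, and a single abnormal column would conceal that. Gastrulation defects and a lowered β-catenin reporter won't help, because full-length ligand causes both too.

Fifth, I'll look for reduced nodal1 in the left-right organizer with the winner. Plasmid delivery gives later, lower expression that helps preserve the tissue, although even 271 may trail the frog reagent there. I'll also try wild-type rescue.

Finally, I'll calculate embryo numbers from each construct's own pilot rate. I expect 283 to need more, but there's no dependable conversion factor.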